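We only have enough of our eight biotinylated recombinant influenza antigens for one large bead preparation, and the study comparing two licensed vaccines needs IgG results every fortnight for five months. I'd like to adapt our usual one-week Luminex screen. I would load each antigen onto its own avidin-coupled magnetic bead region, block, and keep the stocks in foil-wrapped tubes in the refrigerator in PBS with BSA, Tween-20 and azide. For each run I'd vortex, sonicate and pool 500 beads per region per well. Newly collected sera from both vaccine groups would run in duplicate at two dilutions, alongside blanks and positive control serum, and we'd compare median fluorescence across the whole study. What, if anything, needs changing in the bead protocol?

Comparing fluorescence across the study requires a given serum to read the same in month five as in week one. A difference between samples should then reflect IgG, provided that a change in the beads cannot produce it too.

One possibility is antigen migrating between regions, since avidin binding is noncovalent. The stocks are stored separately and pooled only for each run, so this opportunity is no greater than in the usual screen. Foil, azide and resuspension address bleaching, microbial growth and clumping.

None of these measures keeps the antigen intact. Five months in liquid is about twenty times the usual storage period, and recombinant influenza proteins may unfold, lose subunits or detach, each at its own rate. Bead counts and blanks could remain normal while signals fell, imitating lower antibody levels.

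Running both vaccine groups together protects comparisons within a run against a shared proportional loss. Across runs, however, collection date is tied to bead age, and duplicates and dilutions share the same drift. The positive control could reveal deterioration, but could not reliably correct it, because sera recognizing different epitopes would lose different amounts of signal. Deterioration is not certain, but by the time it appeared there would be no antigen left to replace the beads.

The storage step therefore needs changing. Antigen use scales with bead number when loading concentration and the antigen-to-bead ratio are held constant, so the same supply can cover about eleven small loadings, apart from handling losses.

Divide each antigen into concentrated, single-use aliquots in low-binding tubes at −80°C, and load only the beads needed for each fortnight, using them within the established week. Because separate loadings can vary, run the positive serum as a dilution series from frozen aliquots on every plate, and compare results normalized to it for each antigen.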